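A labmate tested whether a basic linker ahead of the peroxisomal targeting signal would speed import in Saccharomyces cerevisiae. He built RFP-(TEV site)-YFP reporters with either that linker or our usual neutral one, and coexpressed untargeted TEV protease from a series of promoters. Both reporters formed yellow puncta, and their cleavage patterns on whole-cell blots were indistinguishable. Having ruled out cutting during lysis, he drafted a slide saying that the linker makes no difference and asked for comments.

Matching bands can arise either from equal import or from cleavage that continues inside peroxisomes. These organelles accept folded complexes, so the protease probably arrives bound to its substrate, although that has not been shown directly. His blots could therefore mask a roughly tenfold gap in import before cleavage. The lysis control does not address this, and yellow puncta only show eventual arrival.

He should withhold the conclusion and look at RFP, which remains cytosolic if cut off before import and is peroxisomal if cut off afterwards.

With reporter expression fixed, he should take confocal images across a hundredfold protease range, plus a protease-free control in which both colours should be punctate. At a common level with measurable RFP in both compartments, he can mask peroxisomes by YFP and find B, the background-subtracted ratio of mean peroxisomal to cytosolic RFP. The fraction imported first is approximately f = Bv/(Bv + 1 − v), with v, the peroxisomal volume fraction, near 0.0085. The linker with higher f is preferable. He can check it on VioE, with VioA and VioB cytosolic, where better sequestration gives less pigment.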